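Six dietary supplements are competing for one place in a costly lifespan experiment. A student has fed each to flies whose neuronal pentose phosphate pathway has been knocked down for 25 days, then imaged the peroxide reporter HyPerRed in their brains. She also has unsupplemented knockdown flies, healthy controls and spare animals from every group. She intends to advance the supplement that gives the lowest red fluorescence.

Red fluorescence arises from the amount of functional HyPerRed and the fraction of it that peroxide has oxidized. Either can change over 25 days.

**1. Why might her rule select the wrong supplement?**

Chronic redox disruption can extinguish the reporter beyond normal age-related fading. A useless supplement could leave brains dark and win, while a protective one preserves fluorescence and loses. Such loss is poorly characterized, so she must test for it.

**2. What must she establish before ranking by fluorescence?**

Every genotype and diet must exceed sensorless background and respond to a challenge at the age compared. Beginning around day five, she can try 600 µM peroxide followed by 10 mM pyruvate on permeabilized brains at several ages. Dark brains are counted by group as unmeasurable.

**3. How should she choose if day 25 fails?**

She should stain fixed brains for 4-hydroxynonenal and divide by N-cadherin signal within a consistent region. The best candidate reduces this lipid damage measure, and ideally neurodegeneration, relative to unsupplemented knockdown flies.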